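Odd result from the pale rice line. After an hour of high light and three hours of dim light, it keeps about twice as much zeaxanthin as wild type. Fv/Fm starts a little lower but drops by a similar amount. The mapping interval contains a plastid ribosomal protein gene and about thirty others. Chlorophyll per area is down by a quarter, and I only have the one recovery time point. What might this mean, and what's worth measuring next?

My best bet is that impaired chloroplast development keeps zeaxanthin high, which fits the ribosomal gene without singling it out. One time point cannot separate greater formation from slower removal.

- Measure pigments predawn, after high light and at 0.5, 1, 3 and 6 hours of recovery. A higher start or peak with normal decay suggests extra formation, while slower decay suggests reduced epoxidation or continued synthesis.
- Express zeaxanthin per total xanthophyll cycle pool, since normalising to chlorophyll alone would inflate it by a third.
- Follow Fv/Fm recovery with and without lincomycin, because similar drops don't establish equal repair.
- Check plastid rRNA and Rubisco large subunit for a translation defect. Streptomycin, which blocks plastid ribosomes, can slow epoxidation without changing Fv/Fm. A ribosomal mutation might too, though that is speculative. If decay is slower, see whether streptomycin mimics it in wild type.

Meanwhile, sequence the interval, then confirm the best candidate by complementation.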